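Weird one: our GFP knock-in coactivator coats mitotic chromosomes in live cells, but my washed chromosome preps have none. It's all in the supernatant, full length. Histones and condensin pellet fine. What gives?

Most likely it really binds mitotic chromosomes, but exchanges so quickly that it washes off, so you may need to crosslink before lysis. Many transcriptional regulators stay bound for only seconds, and chromosomes look coated because molecules keep rebinding. Lysis dilutes the free pool enormously, so whatever lets go never returns. Histones and much of the condensin are held stably enough to survive, and a full-length protein in the supernatant fits nicely.

Your buffer could be making things worse, since salt, detergent and polyamines can displace weak binders or the partners that recruit them. If recruitment depends on acetylation or phosphorylation, those marks may also be disappearing during the prep. And if you imaged unperturbed mitoses but prepared arrested cells, check that the coating survives your arrest.

Washout varies between proteins and labs, so check yours. The quickest test is FRAP on the chromosomes, where recovery within seconds supports rapid exchange. Then watch the GFP while adding your lysis buffer to mitotic cells with a DNA stain, comparing it with about 0.005% digitonin in a low-salt buffer. Rapid loss in both points to dilution, whereas loss only in yours implicates the recipe.

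For the next prep, try DSP, a cleavable crosslinker that can hold loosely bound proteins on chromatin through washes. Treat rinsed, intact cells with fresh 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 30 mM Tris pH 8.0 for 15 minutes. Omit reducing agents until you heat in sample buffer with DTT. It may not suit mitotic preps, so confirm the isolated chromosomes are still green, and include no-DSP cells, plus GFP-only cells to control for trapping.

For a native prep, use a small volume, around 50 mM KCl, minimal detergent and one spin through a sucrose cushion in place of washes. Add phosphatase inhibitors, plus 5 to 10 mM sodium butyrate if acetylation matters, and blot equal cell equivalents from every step. If both fail, try 2 mM DSG on intact cells for 30 minutes, followed by 1% formaldehyde for 10 minutes. Be aware that formaldehyde can itself deplete dynamic factors from mitotic chromosomes, so check that the GFP is still there after fixation.

If nothing retains it, let live imaging carry the claim. Chromosome-to-cytoplasm intensity ratios against free GFP, together with FRAP or single-molecule tracking, are better evidence for this kind of binding than a washed pellet.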